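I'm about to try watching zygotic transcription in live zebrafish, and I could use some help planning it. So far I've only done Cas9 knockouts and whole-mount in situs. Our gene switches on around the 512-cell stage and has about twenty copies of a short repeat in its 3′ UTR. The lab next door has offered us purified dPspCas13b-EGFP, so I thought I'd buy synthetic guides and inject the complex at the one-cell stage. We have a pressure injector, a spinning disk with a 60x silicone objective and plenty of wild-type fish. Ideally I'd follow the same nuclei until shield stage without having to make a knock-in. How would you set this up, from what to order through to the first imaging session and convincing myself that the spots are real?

Your plan should work without a knock-in, as twenty repeats give you a reasonable chance of seeing transcription sites. Sequence the repeat in your fish first, since copy number can vary.

- Order two or three guides with 22 to 27 nt spacers complementary to the repeat RNA, followed by the 3′ PspCas13b direct repeat, plus a non-targeting control. Request 2′-O-methyl and phosphorothioate on the first three nucleotides of the 5′ spacer to improve contrast. Skip the 3′ protection usual for Cas9 guides, since you won't need it through shield stage and it might disturb the protein's recognition of the direct repeat. Any dye also belongs at the 5′ end, as 3′ Cy3 can abolish labeling.
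- Assemble protein with 1.5-fold excess guide for 15 minutes at room temperature. Start with roughly 1, 3 and 6 µM protein, injecting 1 nL into the cell. Keep the lowest dose giving clear spots.
- Include H2B-mCherry mRNA for tracking, or fluorescent histone protein if the early signal is too dim.
- Dechorionate and mount by the 128-cell stage in 0.8% low-melting agarose, animal pole against the coverslip, at 28.5 °C.
- Take 30 to 40 µm stacks at 1 µm steps every one to two minutes, using low power. Tile once epiboly starts moving cells.

Expect up to two spots per nucleus, sometimes doublets after replication, disappearing at mitosis. They should be absent with the control guide or α-amanitin, and overlap smFISH against sequence outside the repeat. Check that injected embryos develop normally.

If you see nothing, use smFISH to confirm active sites at that stage, then try pooling non-overlapping guides before resorting to an MS2 knock-in.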